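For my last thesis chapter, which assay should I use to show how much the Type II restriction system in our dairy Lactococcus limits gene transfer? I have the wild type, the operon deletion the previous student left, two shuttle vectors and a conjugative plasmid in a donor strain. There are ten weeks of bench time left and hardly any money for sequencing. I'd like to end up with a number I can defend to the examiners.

Use electroporation of one shuttle vector, prepared with and without the system's methylation, into both wild type and deletion strain. This gives a fold restriction value with controls for differences in competence and DNA quality.

1. In weeks 1 and 2, confirm the deletion by PCR, including loss of the methyltransferase, and compare native plasmid profiles, since dairy lactococci readily lose plasmids. Count recognition sites in both vectors if the specificity is known, and pilot the one with more. A vector without sites makes an excellent negative control.
2. In weeks 3 and 4, prepare that vector from the wild type (methylated) and the deletion strain (unmethylated), using lysozyme before alkaline lysis. Quantify the vector band on a gel, because native plasmids inflate total DNA readings. Check that the deletion strain accepts both about equally. Losing a methyltransferase can derepress a methylation-dependent nuclease, though how often is unknown. If it strongly prefers its own plasmid across fresh preps, test whether expressing the methyltransferase alone closes the gap, alongside an empty-vector control.
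3. In weeks 5 to 7, run all four combinations with four to six independent cell batches. Start with 100 ng, glycine-grown cells and 2 to 2.5 kV in 2 mm cuvettes, then recover for two hours in GM17 with sucrose, magnesium and calcium. Include viable counts and no-DNA controls.
4. For each batch, divide the methylated by the unmethylated efficiency in the wild type, then divide by the same ratio in the deletion strain. If the step 2 check failed, that correction could inflate your number. Report the wild-type ratio alone or, if time allows, compare an endonuclease-only mutant with the wild type using unmethylated vector. Analyze the log values and report the geometric mean with a 95% confidence interval. If you get no colonies, use the detection limit to report a lower bound.

Use weeks 8 and 9 for three filter matings into each recipient, provided you can select against the donor, and report transconjugants per recipient. Expect a smaller effect, since DNA enters single stranded and some conjugative plasmids carry antirestriction genes. Mating also becomes your fallback if electroporation yields too few colonies, though equal transfer alone is inconclusive, since one barrier could have replaced another.

That leaves a week spare and needs no sequencing. If examiners ask about complementation, rescue by methylation in the wild type is strong evidence that the effect belongs to this system.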